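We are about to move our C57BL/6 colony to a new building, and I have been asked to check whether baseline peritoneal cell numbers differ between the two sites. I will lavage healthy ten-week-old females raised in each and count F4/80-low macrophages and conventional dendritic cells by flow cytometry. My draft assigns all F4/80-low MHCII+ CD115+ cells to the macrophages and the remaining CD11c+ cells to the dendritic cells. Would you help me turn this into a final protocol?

A quick analysis along those lines could report a macrophage difference between buildings that really lies in dendritic cells. The CD11c+ part of your CD115+ gate contains monocyte-derived macrophages together with probable dendritic cells. Adding CD64 would not resolve them, while excluding CD11c+ cells would discard true macrophages.

Use intracellular RELMα at both sites:

1. Complete the surface stain, then fix, permeabilize and stain RELMα, with a fluorescence-minus-one control to define positivity.
2. Remove dead cells, T cells, B cells, neutrophils and eosinophils, and gate F4/80-low MHCII+ events.
3. Record CD115− CD11c+ cells as dendritic cells.
4. Sum the CD115+ CD11c− cells and the RELMα+ CD115+ CD11c+ cells to get macrophages.
5. Record RELMα− CD115+ CD11c+ cells on their own as probable dendritic cells.

Some cells in step 5 could be recent descendants of monocytes, which also lack RELMα. Run the site comparison a second time with them added to the macrophages. Agreement means their identity doesn't affect your answer. If the comparisons disagree, show both and attribute the discrepancy to that fraction.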